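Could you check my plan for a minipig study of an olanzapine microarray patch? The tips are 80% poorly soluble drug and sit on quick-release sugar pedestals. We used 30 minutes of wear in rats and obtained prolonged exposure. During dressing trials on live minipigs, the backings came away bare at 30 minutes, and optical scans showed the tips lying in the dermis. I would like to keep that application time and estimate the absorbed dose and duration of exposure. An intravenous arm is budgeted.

Keep the 30-minute application. Carrying a wear time over from rats causes trouble when drug-rich, poorly soluble tips must hydrate before they can leave the backing. In living minipigs that can take days, and early removal pulls the dose back out. Your pedestals release the tips, and you have seen them lodged in the live target species at the intended removal time. They can now dissolve slowly without the patch, so longer-wear arms would use animals for little gain.

Proceed with an ordinary pharmacokinetic study.

1. Assay unused patches from the dosing batch to establish the load.
2. Give the intravenous reference and sample through its terminal phase. If the same animals receive both treatments, give this one first and allow a full washout.
3. Apply the patches with the same site, force and dressing as before. Remove them at 30 minutes, record their appearance, and assay backings, dressings and wipes as routine dose accounting.
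4. Collect plasma before dosing, at removal, several times that day, daily through the first week and weekly until drug is no longer quantifiable.
5. Find each area under the plasma curve (AUC) by the trapezoidal rule, then calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Multiply F by the load to obtain the absorbed dose. Deconvolution against the intravenous profile will give absorption over time.
6. Assay the application sites at the end for drug that remains unabsorbed. Load minus residual is an upper bound, so base the reported dose on plasma.
7. Report each animal's absorbed dose, peak concentration and time above your target concentration, together with group summaries.

Take the duration of exposure from these minipig curves, since release and clearance may differ from those in rats.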